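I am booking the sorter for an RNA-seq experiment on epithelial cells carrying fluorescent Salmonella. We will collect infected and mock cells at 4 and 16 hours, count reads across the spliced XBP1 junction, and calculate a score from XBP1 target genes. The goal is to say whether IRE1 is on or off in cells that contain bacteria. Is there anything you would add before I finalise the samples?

Add protein samples, beginning at 1 hour. Your junction counts and gene score both depend on splicing, which can stay flat in Salmonella-infected epithelium while IRE1 is phosphorylated and signals to JNK. Sequencing cannot see that phosphorylation. Some labs find this split and others do not, so look for it in your cells. Blot infected and mock lysates for phospho-IRE1 and total IRE1 at 1, 4 and 16 hours, with a tunicamycin control. Present the ratio as a separate result, and report no detectable activation only if it and splicing both stay flat while the control responds.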